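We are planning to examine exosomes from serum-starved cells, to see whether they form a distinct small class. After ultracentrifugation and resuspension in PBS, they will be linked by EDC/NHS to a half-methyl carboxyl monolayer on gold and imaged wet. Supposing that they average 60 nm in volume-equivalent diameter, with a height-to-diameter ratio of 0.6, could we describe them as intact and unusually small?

You would be using the appearance of the survivors to vouch for the treatment that they survived. When attachment damages or selects among soft bodies, the pieces and small individuals left behind can look perfectly rounded.

Ordinary exosomes can give just those numbers on your monolayer. Larger ones flatten more, probably under hydrophobic contact and direct amide anchoring, and volume-equivalent diameters are about half those on coated mica, possibly through rupture or selective capture. You might be attributing to starvation something made by the chip.

Neither the ratio nor the volume calculation would support your claim, so use poly-L-lysine/glutaraldehyde mica. On present, rather slim evidence, it captures more exosomes and flattens them less, even though it is polycationic. Incubate with 0.01% poly-L-lysine, 0.2% glutaraldehyde and then vesicles, for 30 minutes each with PBS washes, and include exosomes from fed cells. Plot the ratio against volume-equivalent diameter, where a downward slope reveals greater flattening of large particles. Call them small only if the difference holds on mica and in electron microscopy of the same stocks.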